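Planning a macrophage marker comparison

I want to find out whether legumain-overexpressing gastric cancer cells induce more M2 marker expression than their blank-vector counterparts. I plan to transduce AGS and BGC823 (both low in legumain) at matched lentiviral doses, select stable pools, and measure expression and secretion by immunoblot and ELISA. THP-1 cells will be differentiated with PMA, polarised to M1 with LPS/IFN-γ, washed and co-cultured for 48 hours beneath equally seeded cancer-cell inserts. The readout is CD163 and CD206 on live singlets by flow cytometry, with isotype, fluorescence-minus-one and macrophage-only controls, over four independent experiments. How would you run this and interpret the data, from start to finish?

Run it as planned, comparing each legumain pool with its own blank-vector pool. Consistently higher CD163 and CD206 would show that legumain-overexpressing cells induce more M2 marker expression.

First confirm increased legumain expression and secretion. Differentiate and polarise one batch of THP-1 cells per experiment, wash thoroughly, and add equally seeded inserts in identical medium without selection antibiotic. At 48 hours, detach the macrophages gently, block Fc receptors, stain and acquire with fixed settings. Gate live singlets, set boundaries with the fluorescence-minus-one controls, and use isotypes to check nonspecific binding.

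Take median fluorescence as the main readout and percentage positive as support. Analyse each line as four paired experiments, reporting fold changes with confidence intervals. Macrophage-only wells show how far the markers drift without cancer cells.

The cancer cells also release lactate and cytokines and consume nutrients, which can shift these markers. However, the vector cells share that background, along with transduction and selection, so it is accounted for in the comparison. Any further change in the medium caused by legumain overexpression is part of the effect you are asking about, whether or not legumain acts directly on the macrophages.

A rise in both markers with both lines would give a clear yes. A rise with only one line would suggest a line-dependent effect, while similar values with narrow intervals would indicate little added induction over 48 hours.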